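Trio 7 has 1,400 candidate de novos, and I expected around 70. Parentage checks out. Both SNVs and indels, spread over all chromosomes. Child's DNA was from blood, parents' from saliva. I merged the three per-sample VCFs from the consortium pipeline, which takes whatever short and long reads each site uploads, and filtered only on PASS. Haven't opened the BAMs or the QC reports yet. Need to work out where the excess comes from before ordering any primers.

My best bet is the merge. Per-sample VCFs usually list only variant sites, so a parent with poor coverage or a filtered call can look homozygous reference, making inherited variants appear de novo. Saliva makes this worse because bacterial DNA reduces human coverage.

Check whether the merge used --missing-to-ref or your filter accepted missing genotypes. Then compare mapped depth, platforms and contamination in the three QC reports, and open 20 random candidates in IGV.

- If a parent has few reads or carries the allele, it was undercalled. Joint-genotype from gVCFs or run DeepTrio, and top up any parent below about 25×.
- If only the child had long reads and candidates fall in repeats or homopolymers, the inputs are mismatched. Recall all three from short reads with identical settings.
- If anyone's calls combined adequate short reads with shallow Nanopore (around 10×, especially R9.4.1), the noisy reads may have added errors, particularly indels, even with matched inputs. This doesn't hold for every pipeline, so check whether the excess disappears with short reads alone.
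- If the parents are well covered and clean but the child's allele fractions are low, suspect contamination or artefacts in the child. Run VerifyBamID2 and resequence from fresh DNA if it is contaminated.

After recalling, require GQ of at least 20 and depth of at least 10 in everyone, a child allele fraction of 0.3 to 0.7, no parental alternate reads, and gnomAD frequency below 0.1%. That last filter is also a quick test today, since common candidates are rarely true de novos.

If hundreds remain, mask segmental duplications and intersect two callers. Order primers once you have roughly 50 to 100 that look convincing.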